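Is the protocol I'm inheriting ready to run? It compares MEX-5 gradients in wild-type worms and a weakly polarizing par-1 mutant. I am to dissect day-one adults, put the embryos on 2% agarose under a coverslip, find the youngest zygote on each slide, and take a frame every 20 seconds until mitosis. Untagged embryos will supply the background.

Picking the youngest specimen means that it does most of its developing under my experimental conditions. Those conditions are equal across strains, but tolerance of them needn't be. An already impaired process may falter under a load that the normal one carries easily, possibly because a fallback is missing.

The load here is coverslip pressure during polarity establishment. It can make one par-1 mutant variable and might do so to mine, by an unknown amount in either direction. I would then credit the allele with noise from my slide.

The selection rule has to change first. Zygotes must polarize in the uterus and have reached pronuclear migration by the time I cover them. I'll stage both strains immediately, with fluorescence off, and require that the maternal pronucleus has set off toward the paternal one. Two stationary pronuclei, or any doubt, will mean a fresh dissection. Those that pass will all be measured at nuclear envelope breakdown.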